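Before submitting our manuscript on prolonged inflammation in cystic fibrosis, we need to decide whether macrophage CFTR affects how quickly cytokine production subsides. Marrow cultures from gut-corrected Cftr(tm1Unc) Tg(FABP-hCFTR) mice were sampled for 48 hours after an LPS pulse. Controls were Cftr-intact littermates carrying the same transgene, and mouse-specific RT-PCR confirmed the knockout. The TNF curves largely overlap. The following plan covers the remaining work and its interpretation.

First, repeat the time course with donors that carry no FABP-hCFTR. This transgene is expressed in macrophages despite its intestinal promoter, so both existing curves probably come from CFTR-expressing cells. Matching controls for the transgene does not remove it, and reordering the strain is unlikely to help. Obtain uncorrected nulls and wild-type littermates or, if intestinal losses are prohibitive, LysM-Cre conditional knockouts with Cre-matched controls and measured deletion efficiency.

Next, establish what the old and new macrophages express, since our earlier primers could not see human message. Treat RNA with DNase, then assay both human CFTR and the disrupted mouse region. Run wild-type macrophages, a CFTR-positive human epithelial line, and no-reverse-transcriptase controls alongside. Blot with an antibody that binds both proteins, using transgene-free null cells as the negative reference.

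Finally, test the genotype-by-time interaction in the verified cohort, treating donor as a random effect. Base the manuscript's conclusion on that test. Report the original curves with their probable human CFTR expression stated, because their overlap proves neither that CFTR is dispensable nor that the transgene restored function.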